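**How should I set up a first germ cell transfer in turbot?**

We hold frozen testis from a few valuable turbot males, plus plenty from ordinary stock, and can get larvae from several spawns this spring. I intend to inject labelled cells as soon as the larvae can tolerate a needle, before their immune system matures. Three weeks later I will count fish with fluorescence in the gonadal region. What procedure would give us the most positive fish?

Find the best recipient stage before thawing anything valuable. Immature immunity does not guarantee incorporation. In Senegalese sole, the stage to choose is the start of metamorphosis, about day 10 and 5.2 mm at 22 °C. Expect roughly a quarter of those recipients to incorporate cells, and a tenth or fewer of younger or older ones. The gonad may be receptive only briefly, but that explanation is unproven and the evidence is limited. Turbot needs its own check.

1. Split each spawn into groups to be injected before metamorphosis, at its onset, near its end and afterwards. This matters most, since the wrong stage could lose you over half your positives.
2. Predict the dates from your turbot records, then inspect the larvae daily. Record length, temperature and eye position. Early eye migration is no reason to discard a fish, and the sole's age and length should not be copied.
3. Use your ordinary donors. The sole recipe is a starting point: freeze testis fragments in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose, then thaw, dissociate and label with PKH26.
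4. After checking that turbot tolerate these settings, anaesthetise for one minute in 75 mg/L MS-222 in seawater. Inject about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening.
5. Rear replicate batches at a suitable turbot temperature, with uninjected siblings for every stage. These reveal autofluorescence and deaths that would have happened anyway.
6. At three weeks, divide the fish with labelled cells in the gonadal region by the fish examined. Report survival separately.

Use your valuable cells at the stage that performs best across spawns. The number to inject is positives wanted / (survival × incorporation), using your own fractions and adding a margin. You will still need to confirm donor gametes when the fish mature.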